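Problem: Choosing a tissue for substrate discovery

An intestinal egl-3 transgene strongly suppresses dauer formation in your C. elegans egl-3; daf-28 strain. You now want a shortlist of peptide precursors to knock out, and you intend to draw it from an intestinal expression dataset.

Keep neuronal precursors on the list. A convertase can sometimes rescue from tissue that does not detectably make its substrates, possibly through secretion, so an intestinal filter could discard the real targets. Evidence for this is narrow and labs disagree, with some phenotypes responding only to expression in particular neurons. Check your strain by comparing neuronal, intestinal and muscle lines against their non-transgenic siblings. Remove native egl-3 from each expressing tissue to learn where it is needed. Then delete candidate precursors and ask whether intestinal rescue disappears.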